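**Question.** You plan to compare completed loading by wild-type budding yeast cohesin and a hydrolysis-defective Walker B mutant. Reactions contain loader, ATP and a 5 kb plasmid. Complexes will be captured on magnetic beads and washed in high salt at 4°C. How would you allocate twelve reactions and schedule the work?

**Model answer.** The schedule depends on whether the test is demanding enough, because mild tests pass things that fall short of the final requirement. A computer model of crystalline urea can have acceptable dimensions after energy minimization, yet collapse when simulated at room temperature.

Here the mild test is cold washing. Without hydrolysis, fission yeast cohesin and loader enclose DNA in an intermediate that neither cold salt nor linearization distinguishes from completed loading. If budding yeast behaves similarly, every replicate will overrate the mutant.

I would run both proteins with and without ATP, in triplicate, and split each sample after washing. Half spends 60 minutes at 32°C in nucleotide-free 500–750 mM NaCl, and half stays on ice. Because these conditions come from fission yeast, I would first schedule a pilot time course, seeking a time when the mutant signal levels off and wild type persists. Only DNA surviving warming counts as loaded.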